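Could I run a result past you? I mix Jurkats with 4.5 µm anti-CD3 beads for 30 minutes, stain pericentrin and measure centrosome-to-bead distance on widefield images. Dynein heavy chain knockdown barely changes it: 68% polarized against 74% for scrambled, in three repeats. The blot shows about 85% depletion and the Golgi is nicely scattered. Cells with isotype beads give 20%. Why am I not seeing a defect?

My best bet is that the bead assay is hiding the defect. By 30 minutes, Jurkats can wrap around or engulf a 4.5 µm bead, bringing it close to the centrosome without the centrosome having to move. Isotype beads aren't wrapped, so they don't control for this.

I'd consider these causes, in order:

1. The bead is moving inward. Take confocal stacks with phalloidin, and add fluorescent anti-mouse IgG after PFA but before permeabilizing, assuming your anti-CD3 is mouse. Exposed bead surfaces will stain and buried ones won't. Score deeply wrapped and internalized beads separately.

2. Thirty minutes is too late. Polarization normally takes about 5 to 10 minutes, so slower cells may have caught up. Synchronize contact with a brief spin and fix at 2, 5, 10 and 30 minutes.

3. The score is too forgiving. Widefield distances miss separation in z, and a cutoff lumps nearby centrosomes with docked ones. Compare distributions of 3D distance to the bead surface, using cells with one bead.

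4. The remaining dynein is enough. Golgi scattering shows functional depletion, but centrosome movement may need less motor, and microtubule depolymerization also contributes. If the better assay still shows nothing, try p150 CC1 expression as an independent block.

The quickest check is in your existing images. See whether beads in positive cells lie within the cell outline, and plot the raw distances. Beads sitting deep beside the nucleus would favor the first explanation.

For the next experiment, I'd run the short time course alongside cells dropped onto glass coated with 10 µg/ml anti-CD3, which they can't engulf. Fix at 5 and 15 minutes, take 0.3 µm steps, and measure centrosome height in about 50 cells per condition per repeat. Include polylysine alone, and record cell height because spreading also lowers the centrosome. Pretreating with 10 µM nocodazole for 30 to 60 minutes is a useful control in both formats: if those cells still score high, the score isn't reporting microtubule-driven movement.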